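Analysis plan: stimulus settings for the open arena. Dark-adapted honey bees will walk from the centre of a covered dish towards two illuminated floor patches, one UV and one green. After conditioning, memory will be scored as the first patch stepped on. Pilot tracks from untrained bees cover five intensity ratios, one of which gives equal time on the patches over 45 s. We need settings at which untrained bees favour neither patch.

We will fit the fraction visiting UV first against log intensity ratio and select the ratio giving 0.5. The equal-time setting is unsuitable because matching time tends to dim the light that holds bees longer, usually UV, until it loses first visits.

Since first-choice matching is unvalidated, fresh bees must yield a confidence interval within 0.40 to 0.60. Separately, we will plot patch occupancy every second, expecting surplus time on UV. Any secondary analysis of time will use equally exposed controls, scored over the same window, as its baseline.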